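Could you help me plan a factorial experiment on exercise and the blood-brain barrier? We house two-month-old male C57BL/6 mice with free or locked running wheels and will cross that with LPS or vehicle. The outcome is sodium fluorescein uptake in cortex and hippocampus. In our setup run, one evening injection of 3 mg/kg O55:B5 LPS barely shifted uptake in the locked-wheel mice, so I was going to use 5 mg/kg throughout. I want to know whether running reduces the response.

I would give two smaller doses a day apart. With one injection, there may be no useful range between weak leak and death, and unequal losses across housing groups would bias your comparison. Two evening doses of 2 mg/kg can give steady leak with minimal mortality, though why repetition helps is unknown.

1. Pilot the schedule in a few locked-wheel mice, with animal-use approval. The evidence comes from small groups of young males, and other labs' results are mixed, so confirm survival and separation from vehicle.
2. Maintain a 12-hour light/dark cycle. Morning injections and constant darkness both weaken the effect.
3. Prepare one LPS lot at 0.5 mg/mL in PBS, allowing each aliquot at most two thaws.
4. On day 1, weigh the mice and inject 2 mg/kg (4 µL/g) intraperitoneally under red light, one hour after lights-off. Give controls PBS.
5. On day 2, give the same volume at the same hour. Follow weight and humane endpoints throughout.
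6. On day 3, 24 hours later, inject 100 µL of 100 mg/mL sodium fluorescein subcutaneously. After 45 minutes, anesthetize, collect serum, perfuse with cold heparinized PBS and dissect.
7. Weigh and homogenize each region. Separately mix tissue supernatant and 1:200 diluted serum 1:1 with 2% trichloroacetic acid. Refrigerate overnight, centrifuge, dilute 1:1 in borate buffer and read against standards.
8. Correct for dilutions, then divide fluorescein per gram of tissue by fluorescein per microliter of serum to obtain µL/g.
9. Once the pilot works, run all four groups together and test the exercise-by-LPS interaction.

If pilot leak is weak, inspect lighting, timing and LPS handling before touching the dose. Raised cortical Nos2 and Tnfa expression would support continuing inflammation. Avoid validating with Evans blue or 3–70 kDa dextrans, since this schedule is not expected to let them through. Your conclusions will concern small-molecule leak and may not extend to bacterial sepsis.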